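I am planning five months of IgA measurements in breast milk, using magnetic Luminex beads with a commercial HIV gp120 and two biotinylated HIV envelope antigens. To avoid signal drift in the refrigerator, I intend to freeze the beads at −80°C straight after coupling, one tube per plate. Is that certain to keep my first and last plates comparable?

No, I can count on less than that. Such beads, avidin-captured ones included, tolerate 24 hours frozen and a single thaw. That makes freezing a sensible first choice, but I still have to show that it reduces drift over my timescale.

I'll block and suspend the batch in PBS (pH 7.4) with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, freeze my tubes, and hold back some of each bead type at 4°C. After 24 hours, both sets will share a plate with triplicate dilutions of newly thawed control serum. Disagreement beyond my replicates would suggest freeze-thaw injury.

The more telling plate comes in week five, when I repeat this alongside a fresh coupling. If the stored sets have separated, the fresh beads will indicate which one shifted. If all three coincide, either storage was adequate that far.

Five months fits inside the six-month working limit, and I'll chart each antigen's control for increases and decreases throughout. I will commit to the frozen tubes if they track the fresh beads.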